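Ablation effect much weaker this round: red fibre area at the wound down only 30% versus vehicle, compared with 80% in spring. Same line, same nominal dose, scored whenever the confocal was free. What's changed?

My best bet is the scoring time. Within hours of wounding, vehicle fish have few new red fibres, while injured fibres in ablated fish can turn red transiently, probably by taking up mCherry from dying cells. That makes even good ablation look weak. Scored late, ablated fish can catch up as surviving precursors repopulate. Plot each fish's area against hours since wounding for both rounds, using the file timestamps. If they agree at matched times, that's your answer.

Otherwise, I'd consider these in order:

1. The effective dose was lower. Assuming it's metronidazole, it dissolves slowly and is light sensitive. Make it fresh, dissolve it fully, keep dishes dark, renew it daily and match spring's exposure time and larval density.
2. Nitroreductase expression has dropped. Silencing is common across generations, especially with Gal4/UAS, and dim cells survive treatment. Compare pretreatment brightness with spring's, sort for bright larvae and use the best parents.
3. The measurement has shifted. Different gain, thresholds or red debris can distort area, so reanalyse both rounds blind with the same rules.

Next round, book the confocal first and wound to suit the slot, scoring at about 48 h (and spring's interval, if different) and alternating drug and vehicle fish. Image a few at washout and a few hours after wounding too, and don't count early fibre label that fades as repair. Plenty of intact red precursors at washout means poor killing, whereas good clearance points to timing or measurement. If fresh drug still kills poorly in bright larvae, try ronidazole at around 2 mM, with nitroreductase-negative siblings to check toxicity.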